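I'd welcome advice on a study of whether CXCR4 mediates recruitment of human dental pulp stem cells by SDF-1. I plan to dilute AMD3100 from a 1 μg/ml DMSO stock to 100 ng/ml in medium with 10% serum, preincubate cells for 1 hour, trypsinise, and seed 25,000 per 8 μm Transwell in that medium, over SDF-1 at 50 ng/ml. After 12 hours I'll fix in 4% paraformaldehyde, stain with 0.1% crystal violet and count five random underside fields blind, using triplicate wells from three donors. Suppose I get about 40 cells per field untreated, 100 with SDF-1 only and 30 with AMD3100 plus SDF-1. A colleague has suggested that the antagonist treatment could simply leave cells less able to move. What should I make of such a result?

Filter chemotaxis assays were developed on leukocytes, which need no detachment and cross within a few hours. The method therefore relies on intact receptors and on cells staying healthy in the upper medium. Dental pulp stem cells must instead survive trypsin, reattach, spread and crawl for many hours. Trypsin could remove some CXCR4, but a rise from 40 to 100 cells per field shows that enough responsiveness survives.

The upper medium is a much larger concern. Going from 1 μg/ml to 100 ng/ml is only a tenfold dilution, so the antagonist arrives with 10% DMSO, about 1.4 M. That is a cryopreservation concentration, roughly a hundred times the usual vehicle level. The cells spend an hour in it at 37 °C and are then seeded in it. Diffusion into the lower chamber helps only gradually, and even complete mixing would leave roughly 1.5 to 3% with typical volumes. Such exposure is likely to impair attachment, cytoskeletal function and survival enough to explain the entire fall to 30.

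A count slightly below the untreated 40 cannot distinguish the explanations, since it fits either solvent injury or blockade that also removes some autocrine signalling. AMD3100 itself is unlikely to immobilise cells at this submicromolar dose.

The colleague is therefore probably right, because of the DMSO. The result would show that SDF-1 increases migration, but would not establish a role for CXCR4. The experiment should use an aqueous AMD3100 stock, or one of at least 100 μg/ml that keeps solvent at or below 0.1%, with vehicle matched in every arm. An antagonist-only arm, a viability check and migration towards an unrelated attractant such as PDGF would then test general motility. Loss of the SDF-1 response with those preserved would support CXCR4 mediation.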